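Cells can have one food in abundance and lack something else their work requires. I read that fibroblasts given labelled galactose reportedly put less label into lipids when glucose is cut to avoid diluting it. They probably need that glucose for energy and building materials.

Likewise, Erwinia bacteria in yeast paste repel fly larvae on nutrient agar but not on plain agar, probably because making the repellent takes nutrients the paste doesn't provide. Both times, a leaner medium hides a real ability.

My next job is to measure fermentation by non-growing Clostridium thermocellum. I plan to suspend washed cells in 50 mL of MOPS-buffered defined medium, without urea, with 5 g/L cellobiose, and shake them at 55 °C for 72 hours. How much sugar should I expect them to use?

My medium is leaner too, so activity could read low. Cellobiose is my galactose or yeast paste, and nitrogen is the support I've removed. In this organism, fermentation without urea slows after about a day and stops with half the sugar left, possibly because ammonium activates pyruvate-forming enzymes. I would wrongly blame growth arrest.

I'll keep urea and limit sulfur, omitting sodium sulfate and cutting cysteine from 0.1 to 0.01 g/L. After about one doubling, the optical density plateau will be my time zero. I'll base yields and rates on fermented cellobiose, meaning moles consumed minus half the moles of glucose released, and report rates by interval, since they fall quickly at 55 °C.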